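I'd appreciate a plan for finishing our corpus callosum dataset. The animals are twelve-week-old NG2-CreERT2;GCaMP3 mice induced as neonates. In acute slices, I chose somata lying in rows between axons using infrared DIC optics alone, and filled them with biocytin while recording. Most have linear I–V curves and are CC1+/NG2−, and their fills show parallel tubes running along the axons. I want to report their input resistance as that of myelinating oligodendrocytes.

Go ahead with that interpretation. This mouse line causes trouble when native green fluorescence decides which cells get patched, because GCaMP3 becomes faint with maturation and the sample shifts toward premyelinating cells. You chose cells by DIC alone, so brightness had no influence on your sample. Myelinating oligodendrocytes are abundant in adult callosal rows, and your fills have their characteristic shape.

I would finish with the standard confirmation and analysis.

1. Pair every recording with its recovered fill. Set aside any NG2+/CC1− cells with rectification and sodium currents, since those are precursors.

2. Stain the filled slices for myelin basic protein (MBP). White matter is dense, so allow generous penetration, for example with 1% Triton and four nights in primary antibody. Make sure surrounding myelin is labeled as deep as the recorded cell.

3. Acquire confocal stacks at steps of about 0.3 µm. Trace from each soma to its tubes in single planes, as almost anything in the callosum will overlap myelin in a flattened image.

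4. Accept cells whose processes are continuous with MBP+ sheaths as myelinating. Put any with only bushy, MBP-negative branches in a premyelinating group, and leave incomplete fills unassigned.

5. Apply your normal recording quality criteria. Calculate input resistance as a small voltage step divided by the steady-state current change, accounting for series resistance, which matters in low-resistance cells. Give the numbers of both cells and mice, and account for cells sharing an animal in your statistics.

6. State in the methods that you targeted somata by position and appearance under DIC and confirmed their identity afterward.

You can then present the values from the sheath-bearing cells as the input resistance of myelinating callosal oligodendrocytes. There is no need to change reporters or repeat the recordings.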